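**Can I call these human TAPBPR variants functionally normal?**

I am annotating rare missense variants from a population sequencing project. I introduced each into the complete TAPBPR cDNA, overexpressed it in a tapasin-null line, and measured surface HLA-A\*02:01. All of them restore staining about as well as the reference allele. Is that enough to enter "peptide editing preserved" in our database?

Not yet, because a known defective protein would pass your test. The TN6 mutant has lost binding to folded MHC-I, yet it restores HLA-A\*02:01 when overexpressed with TAPBPR's own membrane segment and tail. It probably still helps immature MHC-I in the ER, though that mechanism is inferred.

Repeat the assay with each luminal domain attached to the HLA-G transmembrane domain. These fusions travel to the surface, and their rescue is sensitive to TN6. Verify this in your line by including reference and TN6 proteins in both designs. Subtract empty-vector fluorescence from every value, then divide by the corrected reference for that design. TN6 should remain high with the original anchor and drop to about zero with the new one. If it does not drop, you still have no editing readout.

Variants that follow TN6's pattern are candidate editing defects. Check their total and surface expression, then test peptide exchange with purified ectodomains. For now, enter "supports surface HLA-A\*02:01 when overexpressed." Neither design establishes what happens at a carrier's endogenous levels.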